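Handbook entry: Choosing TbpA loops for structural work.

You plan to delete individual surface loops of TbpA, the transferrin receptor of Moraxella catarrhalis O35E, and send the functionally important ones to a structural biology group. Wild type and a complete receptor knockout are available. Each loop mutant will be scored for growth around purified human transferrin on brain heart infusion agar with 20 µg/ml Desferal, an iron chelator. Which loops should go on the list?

1. Set the plate conditions before scoring loops. At 20 µg/ml on this agar, O35E with no TbpA at all matches wild type on transferrin, although no lawn appears. A dead receptor would pass as functional.
2. Pour 30, 40 and 50 µg/ml plates. In this system, those levels stop the knockout and leave wild type growing fully.
3. Spread each control separately, using 100 µl of log-phase cells at OD600 0.05. Do not starve them of iron, because that weakens wild-type growth.
4. Spot buffer and 5 µl of iron-loaded transferrin at 50 mg/ml. Incubate overnight at 37°C with 5% CO2.
5. Keep concentrations giving growth only of wild type, and only on protein. This confirms the range for your lot.
6. Test every loop mutant at both ends of that range. O35E lacking the accessory iron transporter CopB grows weakly at 30 but fails at 40–50, and a partly working receptor might do likewise.
7. Record weak growth as partial function. Send forward first the loops whose deletion prevents growth at both ends.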